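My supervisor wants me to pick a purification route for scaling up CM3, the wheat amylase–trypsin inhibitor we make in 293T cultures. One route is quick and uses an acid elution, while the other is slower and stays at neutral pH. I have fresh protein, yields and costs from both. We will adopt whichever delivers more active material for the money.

Everything hinges on how I define active. Recombinant CM3 may block neither amylase nor trypsin, so those enzymes could make both routes look worthless. Inhibition of α-glucosidase has the strongest backing for protein from this host, though the backing is modest. I will put both products into one buffer and titrate them against that enzyme, checking that inhibition climbs with dose and is absent from mock purifications. If so, I can divide each yield by the concentration that halves the enzyme's rate, then by cost, and choose the higher score.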